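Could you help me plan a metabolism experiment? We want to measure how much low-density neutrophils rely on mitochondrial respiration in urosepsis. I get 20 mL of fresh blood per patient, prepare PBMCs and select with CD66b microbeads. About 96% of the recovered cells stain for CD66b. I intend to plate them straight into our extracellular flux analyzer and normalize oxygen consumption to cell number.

Deplete CD14⁺ cells before adding the CD66b beads. Your 96% could include CD66b-low CD14⁺CD15⁻ monocytic cells, whose respiration you would credit to neutrophils. Their abundance in sepsis is not well established, so check each patient's starting PBMCs and final product with a viability dye, CD66b, CD14 and CD15. Keep monocytes within the scatter gate, set positivity with fluorescence-minus-one controls, and read CD66b against CD14. Plate once the product is confirmed as CD66b-high and CD14⁻. If monocytic cells persist, sort them out or report the oxygen consumption as that of a mixture, giving both shares.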